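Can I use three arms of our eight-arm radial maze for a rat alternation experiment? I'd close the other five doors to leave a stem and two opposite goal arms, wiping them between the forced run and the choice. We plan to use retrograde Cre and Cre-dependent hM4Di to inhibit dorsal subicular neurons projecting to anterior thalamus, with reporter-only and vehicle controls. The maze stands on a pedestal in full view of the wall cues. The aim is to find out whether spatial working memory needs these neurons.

What catches my eye is that each goal arm stays in the same place for both runs. With chemogenetic inhibition of this pathway, that arrangement yields no clear impairment, although the same rats are impaired when the maze is turned between sample and choice. Wiping is no substitute for turning, as it deals only with odour.

Your radial maze will serve if it can swivel. Use four arms at right angles. Start from the south and force a rewarded visit east or west. Take the rat off, then rotate by 90° or 180°, randomising both angle and direction. Shut whichever arm is now north, release from the new south arm, and reward the side of the room opposite the sample.

Pretrain at eight trials daily for at least twelve stationary days and four rotated days, keeping delay and handling equal. Test both groups on both versions under ligand and vehicle in counterbalanced order. Examine virus by drug in each version, and the three-way interaction before claiming that the effect is confined to rotation. Fit a bearing to that pedestal before training starts.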